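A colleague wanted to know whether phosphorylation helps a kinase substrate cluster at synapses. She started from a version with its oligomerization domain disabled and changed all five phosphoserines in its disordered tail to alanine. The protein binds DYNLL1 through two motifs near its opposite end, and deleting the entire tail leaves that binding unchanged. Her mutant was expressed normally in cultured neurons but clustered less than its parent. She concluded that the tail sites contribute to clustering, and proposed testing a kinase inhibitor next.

Her design and her reading are sound. Replacing every phosphosite at once becomes a problem when some sites fall within the stretch that a partner holds. For DYNLL1, that includes the anchor and about five residues upstream, with a small downstream margin allowed for safety. Alanines there can weaken binding directly, and modest losses at neighbouring motifs can combine to disable a protein that no longer oligomerizes.

In this protein, however, the motifs are at the other end, and DYNLL1 binds equally well without the tail. None of the five serines belongs to either footprint, so there is no reason to restore any of them or to build extra constructs around the motifs.

She should proceed with the inhibitor, treating parent and mutant alongside vehicle controls and confirming that tail phosphorylation falls in the parent. If inhibition reduces clustering of the parent and has little further effect on the mutant, that will strengthen the case that these serines act through phosphorylation.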